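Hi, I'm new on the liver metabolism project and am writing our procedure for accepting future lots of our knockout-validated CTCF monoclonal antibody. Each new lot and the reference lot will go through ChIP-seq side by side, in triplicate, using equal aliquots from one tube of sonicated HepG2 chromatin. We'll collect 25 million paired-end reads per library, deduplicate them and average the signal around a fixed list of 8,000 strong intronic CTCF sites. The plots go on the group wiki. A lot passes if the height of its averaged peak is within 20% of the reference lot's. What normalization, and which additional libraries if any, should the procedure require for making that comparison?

Scaling ChIP-seq to library size works when samples have comparable starting material and enough background reads for better enrichment to appear as a larger share of fragments at the targets. Both conditions hold here. The chromatin is identical, and even a good CTCF library has most of its fragments outside these 8,000 sites. A lot that captures less CTCF relative to background will give a lower scaled peak.

The obvious demand would be an input library, since open chromatin shears preferentially and HepG2 is aneuploid. But shearing, copy number and mappability are shared by both lots at the same fixed positions. Dividing both averaged heights by the same input leaves their ratio unchanged. Shared background can pull that ratio towards one, but at strong CTCF sites it is too small a part of the summit to matter much against a 20% tolerance. The intronic location adds no difference between lots.

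A spike-in has no stronger case. It is needed when total occupancy differs between samples, which one tube of chromatin excludes. Depth scaling would miss a perfectly proportional loss of both signal and background, but that leaves enrichment, the quantity being accepted, intact. IgG would describe a different antibody's background, and repeating the knockout would revisit specificity already established for this clone. Extra nonspecific binding by a new lot consumes reads and is already penalized.

Deduplication could clip strong peaks in single-end data, but paired ends distinguish independent fragments well at this depth. Averaging 8,000 sites makes counting noise negligible, leaving immunoprecipitation variability, which the side-by-side triplicates address.

Require normalization to fragments per million mapped, deduplicated fragments, with identical processing for all six libraries, and compare the mean of the three peak heights for each lot. No additional libraries are needed. I am confident the design supports this comparison as it stands.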